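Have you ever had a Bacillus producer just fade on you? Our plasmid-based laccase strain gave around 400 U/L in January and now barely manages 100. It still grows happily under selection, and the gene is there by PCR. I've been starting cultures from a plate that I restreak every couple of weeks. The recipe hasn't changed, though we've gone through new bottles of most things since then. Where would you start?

I'd start with the repeatedly restreaked plate. Months of passaging favour cells that make less protein, and they can keep both the resistance and a PCR-positive gene.

Streak your earliest glycerol stock, or retransform with verified plasmid, and compare three fresh colonies with three current ones in the same medium. The result tells you where to go next:

- If only the fresh clones reach about 400 U/L, the strain has drifted. Freeze plenty of aliquots and start each run from a fresh streak.
- If both are low, suspect copper first, since laccase needs it for activity and new lots of yeast extract or peptone can change its availability. Make fresh copper sulfate and try 0.1, 0.25 and 0.5 mM. Then replace any inducer and swap the other ingredients one at a time.
- If a known active laccase also reads low, remake the substrate and check the buffer pH. You can test this today.

If your host is WB800 or WB800N, also check for free plasmid by running a lysozyme miniprep, uncut and digested, beside the original. Shuttle vectors can recombine into an old plasmid in these strains' chromosomes, which may lower gene dosage while resistance and PCR stay positive.

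If fresh cells and reagents don't restore it, compare flask type, fill volume and harvest time with January's notes. Should the plate be your only source, recover the plasmid through E. coli, sequence the whole thing, and put an intact copy into a fresh host.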